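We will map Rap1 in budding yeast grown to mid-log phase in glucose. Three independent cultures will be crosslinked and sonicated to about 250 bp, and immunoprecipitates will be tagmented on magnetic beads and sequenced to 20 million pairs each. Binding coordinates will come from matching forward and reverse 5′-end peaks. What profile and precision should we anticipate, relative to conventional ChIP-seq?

Depth is the customary objection, but 20 million pairs is ample for so small a genome.

My concern is that the method locates a point from the boundaries of fragments while also redrawing those boundaries. Further cutting tightens an estimate only if the pieces that lose the point are discarded. Otherwise they add ends on the wrong side.

Pieces cut away from the Rap1 crosslink probably remain held by Tn5, and long fragments are probably tagged more readily than short ones. The authors should anticipate overlapping strand profiles with shoulders hundreds of bases wide, and could misassign motifs in crowded promoters.

On-bead tagmentation of yeast ChIP favours longer inserts, mixes the strands and gives worse positional resolution than ligation, although few factors have been examined and there is no general figure for the added error. I recommend eluting, reversing crosslinks and purifying, followed by end repair, A-tailing and adapter ligation with T4 DNA ligase. Keep the short inserts when removing dimers. The authors can then expect broad forward-left and reverse-right lobes. They should measure the separation d, shift each strand inward by d/2, smooth and take the summit.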